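**Handout: When repetition doesn't help**

Getting the same PCR bands twice might seem to prove that a Listeria isolate is serotype 1/2b. However, some strains of other serotypes have lost or acquired marker genes and give exactly those bands. Genome comparison or full serology reveals them. Whenever different things share a signature, repeating the test repeats the misclassification.

**Exercise**

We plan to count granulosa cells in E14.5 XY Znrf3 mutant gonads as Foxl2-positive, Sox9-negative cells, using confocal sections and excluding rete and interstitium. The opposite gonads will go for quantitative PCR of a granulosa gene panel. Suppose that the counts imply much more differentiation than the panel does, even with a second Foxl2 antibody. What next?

**Solution**

A single signature is defining a type in unfamiliar material, where other types may share it. Foxl2 staining matches the bands, and changing antibody matches rerunning the PCR. The counterparts of the mistyped strains are supporting-like cells, which really do express Foxl2 and so raise the apparent granulosa number.

In this mutant they are expanded and feminised, and appear to reach well outside the rete. Restain with Pax8 added, accepting weak signal above negative-control background. Score both poles, the centre and the mesonephric border, and set double-positive cells aside as possible supporting-like cells. There is no equivalent of decisive serology, because no known marker separates the types cleanly. The revised count stays provisional until single-cell RNA sequencing with matched XX and XY controls confirms it.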